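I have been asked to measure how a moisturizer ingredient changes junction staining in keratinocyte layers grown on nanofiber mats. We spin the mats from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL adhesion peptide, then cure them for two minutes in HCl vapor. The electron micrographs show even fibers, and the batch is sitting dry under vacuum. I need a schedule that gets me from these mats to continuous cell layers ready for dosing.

Ordinarily I would rinse away the acid with buffer, but that would drain the peptide over about a day. Curing only stabilizes the fibers. My mats would look fine yet hold cells no better than plain PVA, and I would be scoring junctions in clumps.

The first liquid they touch must therefore be 1 M NaOH, for 12 hours at room temperature. It is corrosive, so I need gloves and goggles. Afterward I will wash with medium until the pH stays at the fresh value, mount the mats, give them 12 hours of UV and soak them in medium for 6 hours at 37 °C. Each well of an eight-well plate then gets 30,000 to 100,000 cells in 500 µL.

Before dosing, I want evidence of firm attachment. I will shake spare wells at 50 rpm for 10 minutes a few hours after seeding, counting attached and floating cells against NaOH-treated mats without peptide. Layers should follow within two days. Retention over weeks is unproven, so I will keep the exposure short.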